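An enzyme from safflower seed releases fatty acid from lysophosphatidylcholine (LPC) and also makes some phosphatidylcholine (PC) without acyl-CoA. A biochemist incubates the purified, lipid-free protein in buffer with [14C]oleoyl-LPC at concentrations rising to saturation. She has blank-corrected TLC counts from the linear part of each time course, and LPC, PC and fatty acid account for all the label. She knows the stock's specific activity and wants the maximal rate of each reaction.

Each product's radioactivity equals the nanomoles of acyl groups it contains multiplied by the specific activity of the LPC that supplied them.

In microsomes, that LPC includes an unlabelled endogenous pool. The pool dilutes the tracer, and swamping it can shift products towards fatty acid, so studies of membrane partitioning match the dose to it. This protein, however, is purified and lipid-free. There is no pool to match or correct for, and the ordinary saturation assay is appropriate.

With added LPC A and endogenous LPC E, the dilution factor is A/(A + E). Here E is zero, so the factor is one and the specific activity, S, is simply the stock value.

Hydrolysis releases one acyl group, so H counts in fatty acid represent H/S nmol. PC receives two, so P counts in PC represent P/(2S) nmol. All label is accounted for, leaving no diacylglycerol term to add.

She should divide each amount by incubation time and protein mass, plot these rates against LPC concentration, and report the plateaus as the maximal rates under her assay conditions.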